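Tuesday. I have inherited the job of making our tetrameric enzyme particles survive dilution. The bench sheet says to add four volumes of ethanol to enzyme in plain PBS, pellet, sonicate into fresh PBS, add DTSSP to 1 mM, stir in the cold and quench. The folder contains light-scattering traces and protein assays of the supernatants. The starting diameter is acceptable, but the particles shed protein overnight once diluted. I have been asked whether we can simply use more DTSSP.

I should run an ordinary DTSSP titration and take the lowest dose that holds the particles together. I would hesitate if the reagent were present during the ethanol addition, because raising it there can enlarge particles, probably by bridging crowded clusters. On this sheet, though, it goes in after pelleting and redispersion in PBS. Assembly is already over, so that concern does not apply and the order of steps can stay.

I will split one redispersed batch and try 1, 2.5 and 5 mM, giving every dose the same starting cores. Each portion gets an hour at 4 °C, followed by 15 minutes in 30 mM Tris, pH 7.4. After washing, I will dilute them equally, leave them overnight, spin them down and assay the released protein. I will repeat this with independent batches.

I also need an activity assay, since modifying lysines can harm an enzyme. Light scattering stays in as routine quality control. If a higher dose stops the shedding and keeps activity and size acceptable, we will use it.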